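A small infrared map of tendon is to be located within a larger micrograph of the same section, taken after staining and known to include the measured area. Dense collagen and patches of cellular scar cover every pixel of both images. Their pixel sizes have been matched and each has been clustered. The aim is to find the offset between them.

At the correct offset, both labels arise from the same material and are therefore dependent. Elsewhere, their joint frequencies p(x,y) should lie nearer p(x)p(y). Averaging the log ratio gives mutual information, MI = Σ p(x,y)·log[p(x,y)/(p(x)p(y))].

When a search includes glass, tissue paired with background can also create dependence, attracting false matches and calling for a penalty. Here every pixel is tissue, so such pairings cannot occur and that penalty would be zero. Compute ordinary MI at every offset that keeps the map inside the micrograph, choose the maximum, and check that the scar patches align.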